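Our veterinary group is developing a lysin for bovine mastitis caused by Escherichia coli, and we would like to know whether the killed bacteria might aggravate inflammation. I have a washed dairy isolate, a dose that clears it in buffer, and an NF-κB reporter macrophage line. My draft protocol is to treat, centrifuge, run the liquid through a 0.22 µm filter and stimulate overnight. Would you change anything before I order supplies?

Yes, make unfiltered lysate your primary sample. An udder would encounter all the debris, whereas your filter could remove enough to make an inflammatory preparation look inert. The suspected cause is clumping of bacterial components with the lysin. Support for this is slim and may not extend to your isolate, so build in the check.

Divide one treated suspension into whole lysate, briefly spun supernatant and filtered supernatant. Establish sterility by culture: neutralize the enzyme, spread 100 µL of each, and accept only blank plates after a night at 37°C. If anything grows, use more lysin or fewer bacteria.

Mix each fraction well and add 20 µL to 180 µL of cells, at several dilutions in triplicate, with an antibiotic active against the isolate. Run buffer, lysin alone and a known agonist alongside. Read activation and viability at 20 hours.

Express responses as fold over buffer. For clearly positive responses in the linear range, filtration loss is (unfiltered fold − filtered fold)/(unfiltered fold − 1). If spinning or filtering costs signal, judge your treatment by the whole lysate.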